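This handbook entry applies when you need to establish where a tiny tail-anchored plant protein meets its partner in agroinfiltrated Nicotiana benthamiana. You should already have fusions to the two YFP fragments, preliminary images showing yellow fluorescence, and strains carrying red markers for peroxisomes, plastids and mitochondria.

Image both reciprocal pairings with every marker before naming a compartment.

1. Prepare all six mixes, plus negative and single-fluorophore controls, because equally bright pairings can label different organelles. Tag size cannot choose between them.
2. Start at OD600 0.1 per strain, image at three days, and titrate, because abundance can alter location.
3. Retag the small protein at its other end, because a nearby fragment may mask targeting.
4. Document each configuration separately, because an organelle missing from one may appear in another.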